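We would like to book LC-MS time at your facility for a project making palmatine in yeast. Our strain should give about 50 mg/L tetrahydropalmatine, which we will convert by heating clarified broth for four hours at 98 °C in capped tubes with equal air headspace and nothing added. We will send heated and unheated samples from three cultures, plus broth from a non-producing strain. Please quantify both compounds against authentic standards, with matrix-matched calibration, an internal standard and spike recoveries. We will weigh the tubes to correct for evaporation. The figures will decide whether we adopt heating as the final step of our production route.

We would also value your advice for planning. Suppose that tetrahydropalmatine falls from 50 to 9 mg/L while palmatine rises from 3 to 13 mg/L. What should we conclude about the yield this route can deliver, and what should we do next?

Those figures mean that 41 mg/L of tetrahydropalmatine disappeared and 10 mg/L of palmatine appeared. The molecular masses are almost equal, so I get a 20% yield on starting material, or about a quarter of what was consumed. If the remaining 9 mg/L behaved similarly, you would finish near 15 mg/L. Before calling that a ceiling, though, I would want to know where the other 31 mg/L went.

I doubt it is a routine measurement error. Weighing covers evaporation, while matrix matching, the internal standard and spike recoveries should handle ion suppression. Oxygen supply also seems an unlikely limit, since a millilitre of air holds about sixty times as many oxygen molecules as there are substrate molecules in a millilitre of broth.

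What concerns me is that we would measure only the two ends of a reaction with steps in between. Making palmatine is a four-electron oxidation, expected to pass through partly oxidised species such as dihydropalmatine or its iminium form. Neither would appear in our two targeted measurements. The missing material could therefore still be on its way to product. It could also have formed irreversible by-products, or become palmatine that then degraded or stuck to protein precipitated by heating. A spike added after heating would not test those losses during the incubation.

These possibilities call for different decisions. Accumulated intermediates would favour longer heating or a better oxidation step, product loss would favour gentler conditions or extraction, and irreversible side reactions would count against heating raw broth. I am confident that one endpoint cannot separate them, and I would not yet bet on which dominates.

I would conclude that four hours delivers about 20%, with the route's attainable yield still unknown. Next, send us a time course in separate capped tubes at zero, one, two, four, eight and sixteen hours, and we will add full-scan acquisition to follow likely intermediates, treating their signals as trends. Include non-producer broth spiked with palmatine before heating to check for product loss. If palmatine keeps rising as intermediates fall, heating deserves further development. If it levels off near 15 mg/L with no intermediates left and the spike intact, I would choose another oxidation step.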